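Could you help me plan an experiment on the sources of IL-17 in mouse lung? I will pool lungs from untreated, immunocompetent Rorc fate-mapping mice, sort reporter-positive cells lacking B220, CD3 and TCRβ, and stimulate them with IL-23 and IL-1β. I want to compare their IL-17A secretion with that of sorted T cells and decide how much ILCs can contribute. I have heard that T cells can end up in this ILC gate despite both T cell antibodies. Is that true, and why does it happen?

Yes, it is true. CD5-positive T cells pass both exclusions and can make up 70–80% of that gate in unchallenged lung. They carry the same fate label as your ILCs and vastly outnumber them, so only a small proportion needs to get through. Why those particular cells look negative is less clear: they could have shed or internalised surface CD3 and receptor after activation, or they could simply be stained too faintly for the gate as drawn.

For your experiment, the danger is crediting ILCs with IL-17A made by T cells. You cannot assign the cytokine in a mixed well by arithmetic afterwards, so the separation must happen at the sorter.

1. Add CD5 to the surface stain, with a detector to itself.
2. Select live singlets that express CD45 and the reporter and lack B220, CD3 and TCRβ.
3. View CD5 in that population. Use a fluorescence-minus-one sample and the lung's conventional T cells to position the boundary.
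4. Collect the CD5-negative cells as ILCs and the CD5-positive cells in a separate tube. Pool enough lungs to allow for losing about three quarters of the original gate.
5. Record the positive fraction, f, for each pool. Estimate ILC abundance as the apparent abundance × (1 − f), which assumes that CD5 divides contaminants cleanly from ILCs.
6. Stimulate equal numbers of both fractions and of your conventional T cells, with unstimulated wells for each.

If you want a purity check, one option is quantitative PCR for Trac and Trdc in both fractions, using αβ T cells, γδ T cells, monocytes and RAG1-deficient reporter ILCs as references. Stain a spare aliquot for RORγt if you intend to say "ILC3", as the label also persists in former expressers.

Attribute to ILCs only the IL-17A from the CD5-negative wells, and weight it by the corrected abundance when estimating their contribution.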